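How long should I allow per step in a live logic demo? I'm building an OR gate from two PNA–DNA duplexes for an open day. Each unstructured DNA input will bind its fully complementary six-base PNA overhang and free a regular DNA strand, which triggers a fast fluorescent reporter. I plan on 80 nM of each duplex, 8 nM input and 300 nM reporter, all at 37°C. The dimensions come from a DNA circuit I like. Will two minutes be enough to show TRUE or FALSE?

**Best answer:** I wouldn't count on it. Your TRUE could still look like FALSE. Six-base toeholds come from room-temperature all-DNA circuits, where extra bases add little. With PNA–DNA at 37°C, speed keeps increasing out to ten bases, and the rate constant still only gets close to 10⁵ M⁻¹s⁻¹. I suspect that's a mixture of the warmth and PNA–DNA pairs being hard to pull apart.

Redesign with ten. If you need to save length, take up to four pairs out of the duplex, which costs almost no speed.

For timing, use t₉₀ = 2.3/(kC). C is your 80 nM gate duplex, not the 300 nM reporter. With k between 3 × 10⁴ and 10⁵ M⁻¹s⁻¹, pencil in 5 to 16 minutes.

Those numbers come from a single family of sequences, so rehearse each branch with inputs covering six, eight and ten toehold bases, plus a tube without input. Give them an hour, or longer if they're still rising. Go with ten unless something shorter keeps up, and build the show around the slower branch's measured t₉₀.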